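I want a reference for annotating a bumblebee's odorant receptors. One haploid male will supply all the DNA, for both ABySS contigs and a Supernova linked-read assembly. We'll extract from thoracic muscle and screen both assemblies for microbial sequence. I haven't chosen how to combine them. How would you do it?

Gut microbes are the common concern, but your tissue choice and screening cover that. Using one assembly to guide another also raises the question of what the guide might bring along. With a diploid, a megabubbles export contains both haplotypes of phased regions, and scaffolding can set them down as separate loci. Clean contigs then give a reference full of false duplicates, which is why one normally uses a single, checked pseudo-haplotype from one animal.

That requires at least two haplotypes in the DNA. Your only donor is haploid, so there is no second allele to mistake for another receptor.

Export the Supernova assembly to one FASTA file, give it to SSPACE-LongRead as the guide for your ABySS contigs, and annotate after ordinary quality control. You don't need a haplotig purge.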